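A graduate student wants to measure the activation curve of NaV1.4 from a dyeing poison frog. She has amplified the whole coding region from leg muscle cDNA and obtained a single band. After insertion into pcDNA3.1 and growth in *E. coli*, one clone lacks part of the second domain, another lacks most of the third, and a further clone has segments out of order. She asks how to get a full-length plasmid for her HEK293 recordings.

Most people would first buy a version optimized for human expression. To see why it may rearrange too, consider how her clones came about.

The starting product was full length, and the clones differ, which points to changes during cloning and bacterial growth. Plausibly, repeats encourage recombination, or accidental promoters make something that burdens the host. Cells that lose the offending segment then outgrow their neighbors. The mechanism is unproven, but both candidates depend on the nucleotide sequence.

An ordinary optimizer selects for expression, so it may preserve these features or create others. She does not know where they lie, and she must keep the protein. It follows that her best chance of disrupting them is to change as many bases as the genetic code permits. That goal sets the procedure.

1. She needs a trustworthy starting point, so she sequences the cDNA PCR product directly.
2. For each amino acid, she takes the synonymous codon with the most mismatches to the native codon. Ties go to the one furthest from any version that has failed.
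3. Because changes can create problems, she removes new repeats, promoter-like motifs, extreme GC content and runs of rare codons.
4. She scores each candidate as identity = matching bases / coding length. With no established safe value, she takes the lowest practical score and verifies that the translation is unchanged.
5. She orders synthesis with automatic optimization disabled, so that the divergence survives.
6. She digests and fully sequences every preparation for transfection, and confirms that it stays intact after regrowth.
7. She compares currents with mock-transfected cells. Nothing in this reasoning promises strong expression, so small currents alone would not show rearrangement.

Experience with this remedy is qualitative and confined to close relatives in one vector, which makes her regrowth check the deciding test.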